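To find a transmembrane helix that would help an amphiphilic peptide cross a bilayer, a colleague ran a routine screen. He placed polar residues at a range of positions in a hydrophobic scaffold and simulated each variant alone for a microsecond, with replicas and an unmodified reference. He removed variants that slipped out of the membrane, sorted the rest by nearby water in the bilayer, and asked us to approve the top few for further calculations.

The simulations are suitable, but the sorting captures only one of two ways a helix disrupts a membrane. Besides admitting water, it can reduce tail density in the core. Midplane residues do the latter with little hydration and generally give the lowest barriers, so his list is likely to overrate residues at intermediate depth.

The main revision is to measure T, the average number of tail beads within 2.0 nm of the helix in the membrane plane and 0.5 nm of the center along the normal. He should rank by T(reference) − T(variant), largest first. Water, counted with corresponding limits of 2.5 and 2.0 nm, should decide only between similar variants. Plotting both against depth with replica errors will show whether the small differences are resolved. If they are not, deeper residues should win, and dryness should never disqualify a central variant.

Support for this ranking is narrow, and other groups' findings are inconsistent. We would approve the revised shortlist provided his free-energy calculations also include the wettest variant, so that he can see which measure works in his system.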